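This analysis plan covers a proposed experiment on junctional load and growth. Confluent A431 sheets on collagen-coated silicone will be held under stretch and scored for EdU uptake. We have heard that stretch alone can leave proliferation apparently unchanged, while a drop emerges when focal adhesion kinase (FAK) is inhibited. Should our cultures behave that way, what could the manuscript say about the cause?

Run vehicle and FAK-inhibited cultures in the same experiment, each with static and stretched chambers, dosing before and throughout stretch. Labs differ in their results, and this comparison will establish whether the inhibitor changes the response in our cells.

For each treatment, we will divide the stretched EdU-positive fraction by the static fraction. A lower ratio under inhibitor will be described as consistent with masking, provided that stretch raises FAK Tyr925 phosphorylation and the drug prevents that rise.

We will call the drop junction-dependent if α-catenin knockdown removes it and control knockdown preserves it, both under the same inhibition. Its size will not be presented as the full junctional effect.

On the cause, the manuscript may then say, "Stretch activates growth-promoting FAK, which probably offsets inhibition from adherens junctions." Since a drug could itself make cells sensitive to stretch, we will also block FAK by a second method. If both methods agree, we will report the drop as a finding and offer opposing FAK activity as the probable explanation for its absence under vehicle.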